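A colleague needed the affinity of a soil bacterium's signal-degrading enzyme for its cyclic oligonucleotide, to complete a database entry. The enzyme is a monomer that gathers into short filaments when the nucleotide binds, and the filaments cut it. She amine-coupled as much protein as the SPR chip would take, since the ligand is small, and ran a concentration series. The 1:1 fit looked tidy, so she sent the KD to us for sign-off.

This value should be labelled apparent, because binding could be tens of times tighter. Crowded, randomly coupled monomers can assemble and cut the ligand, and the fit counts departing products as dissociation. Roughly, KD,app = (koff + f × kcat)/kon, where f is the fraction of bound ligand in active oligomers. When koff is small, even slow cutting dominates.

She should prepare about six surfaces from twofold protein dilutions, 1 µM down to 30 nM. On each, she should run the native ligand and a non-cleavable analogue, having confirmed by HPLC that the analogue survives the enzyme. She can then plot fitted KD against immobilised response.

A native KD that falls with density, beside a constant analogue KD, indicates turnover. The database should receive the native low-density plateau, checked against the analogue. If the signal disappears first, she should enter an upper bound and quote the analogue as a surrogate whose modification may affect binding.

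Evidence for this effect comes from one protein, so she must measure its size for hers.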